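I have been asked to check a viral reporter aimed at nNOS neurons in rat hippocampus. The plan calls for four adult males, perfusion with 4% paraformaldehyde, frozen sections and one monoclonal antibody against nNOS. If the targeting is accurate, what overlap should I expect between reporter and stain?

My first thought is nearly complete overlap, but I would be judging presence by a single binding site in crosslinked material. Whatever covers that site lowers the signal while leaving the protein in place. Amyloid fibrils grown with an amphipol polymer can be abundant yet barely light up their reporting dye, possibly because the polymer coats its binding grooves.

My antibody is the dye, and the fixative could be the coating. In mouse hippocampus, 4% paraformaldehyde can hide about half of the otherwise detectable nNOS somata, probably by masking. I suspect a shortfall in rats too, though I can't give its size, and I might wrongly blame the virus.

I'll lower concentration and time together. Some blocks will get only 1% paraformaldehyde, at 4°C for a trial one, two or four hours, and I'll stain them beside 4% tissue. If fixation is hiding nNOS, overlap should rise. I won't assume that pyramidal cells are negative, since they stain in lightly fixed mouse tissue, and I'll inspect processes before calling any neuron nNOS-free.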